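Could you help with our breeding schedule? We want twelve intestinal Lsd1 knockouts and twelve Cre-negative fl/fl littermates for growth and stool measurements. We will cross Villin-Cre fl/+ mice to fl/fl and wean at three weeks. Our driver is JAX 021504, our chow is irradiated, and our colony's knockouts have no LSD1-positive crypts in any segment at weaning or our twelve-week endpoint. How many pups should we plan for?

Any count assumes that your knockouts have lost the gene throughout the tissue, because spared cells can keep an animal well and shrink the difference you hope to measure. That can happen with the constitutive Robine Villin-Cre line, whose remaining LSD1-positive patches probably mask poor growth and diarrhea. Experience varies among labs, so each colony needs checking by staining.

Masking requires spared crypts, however, and you have already made that check, with a fully deleting driver and at the relevant ages. Use the ordinary Mendelian calculation. A quarter of the pups will be knockouts and a quarter the controls you want, so 48 gives twelve of each on average. Plan on about 64 to allow for chance, and start weighing by two weeks.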